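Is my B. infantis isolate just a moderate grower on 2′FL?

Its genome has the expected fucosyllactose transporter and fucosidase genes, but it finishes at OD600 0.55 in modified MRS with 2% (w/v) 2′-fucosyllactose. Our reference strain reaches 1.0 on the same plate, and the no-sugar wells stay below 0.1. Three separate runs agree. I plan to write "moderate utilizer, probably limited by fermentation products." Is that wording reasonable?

Best answer: You have shown that it grows, but "moderate" requires more than one concentration. Adding 2′FL beyond an optimum can reduce final biomass, and the customary 2% can give little more than half of what a strain can reach. Too little sugar lowers yield as well, so you need a range.

Put both strains on 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, changing nothing else, with lactose and sugar-free controls. Collect 72-hour curves from three independent cultures, because an early plateau may be temporary. Subtract blanks, locate each strain's highest final OD, and verify it on another day. Then report the peak, its concentration, the shortfall given by 1 − (OD at 2% / peak OD), and whether the label changes.

Leave out the product explanation for now. A simple product ceiling would make yield level off with extra sugar, and product assays cannot substitute for the series.

The evidence for a decline is limited, so your isolate may not show one. If you cannot check, write that it "reached OD600 0.55 on 2% 2′FL, which may underestimate its maximum yield."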